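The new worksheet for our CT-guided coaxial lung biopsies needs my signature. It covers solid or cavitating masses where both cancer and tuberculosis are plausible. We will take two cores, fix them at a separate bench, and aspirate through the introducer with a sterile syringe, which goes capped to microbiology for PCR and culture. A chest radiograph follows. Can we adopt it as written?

The usual fear would be formalin spoiling the culture, but fixation happens at another bench and the syringe stays capped.

I am less comfortable that we obtain material in two ways and stake one diagnosis on only one of them. Choosing the method with the best record feels efficient. Still, what a second method contributes depends on how it performs where the first has failed, and a mediocre overall record can hide a useful contribution there.

For us, a failed or falsely benign core would leave no other chance of seeing tumour from that puncture. Some patients would need another biopsy, and others might be reassured or treated for infection alone.

I know that aspirate cell blocks miss around three cancers in ten, considerably more than cores. Even so, the pair misses only about half as many as cores alone. I don't know why they catch different patients, and the evidence is from a single centre, looking backwards. It also doesn't show that aspiration beats extra cores. But we are collecting this fluid already, and need no additional needle.

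I'll sign once the aspirate instruction is rewritten. We will draw it with a 10 mL syringe before withdrawing the introducer, even after failed coring if the patient is stable. Sterile portions go for PCR and culture first, and the remainder goes to the fixation bench for a formalin cell block, however good the cores look. I'll settle minimum volumes with both laboratories and specify that malignancy in either specimen counts.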